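When two streams react in a microchannel to coat a surface, slowing the flow to give them more time can leave a thinner film. This happens when nitrobenzenediazonium and iodide are co-flowed over graphite. In runs of several minutes, both slow and very fast flow give only a monolayer, about 1 nm, while intermediate flow gives about twice that in the middle of the channel. Slowing down to gain thickness can therefore halve it. By an hour, slow flow nearly catches up. Be alert whenever you plan a short coating run with a reactive species made in the channel.

A likely explanation is that iodine, a byproduct, accumulates at slow flow and destroys the aryl radicals that build the film. Alternatively, slow flow may pack the film into a flatter, denser layer.

1. For a thicker film, use an intermediate flow. With 10 mM reagents in a channel 400 µm wide, 120 µm high and about 7 mm long, use 50 µL/min per inlet, which gives about 0.2 seconds of residence. This beats both 10 and 600 µL/min in short runs, though it may not be the exact optimum.

2. Add thickness by running longer at that flow. Growth slows after the first layer, so allow about five minutes for 2 nm and two hours for 3 nm on the centreline, halfway along the channel.

3. When continuous coverage matters most, use 10 µL/min per inlet for an hour. This gives a dense film of about 2 nm with no holes visible by atomic force microscopy (AFM), whereas an hour at intermediate flow leaves holes tens of nanometres wide.

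4. Compare samples at the same channel position, because at intermediate flow thickness rises and then falls along the channel and is lowest on the iodide side. AFM across a scratch to bare substrate is a workable measurement. The Raman D/G ratio stays nearly constant where AFM thickness varies, so do not use it as a thickness gauge.

This behaviour is established for one salt, concentration, surface and channel design. Elsewhere, do not assume either that the same flow is best or that slower means thicker. Run your current flow, one fifth of it and about four times it for your intended run time, in duplicate, and measure thickness and hole coverage. If one flow wins by more than the spread between duplicates, use it and try longer runs first for more thickness; otherwise, choose on coverage and reagent use.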